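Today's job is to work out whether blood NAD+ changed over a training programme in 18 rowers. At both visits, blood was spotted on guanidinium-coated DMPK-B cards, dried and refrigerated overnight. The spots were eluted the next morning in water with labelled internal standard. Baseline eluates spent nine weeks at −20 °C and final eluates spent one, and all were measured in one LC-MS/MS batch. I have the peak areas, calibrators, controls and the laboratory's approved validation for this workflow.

My first thought is whether the extra eight weeks in the freezer could create a difference between visits. It could if the blood had been on untreated or detergent-coated paper. Water eluates from those cards can climb to between one and a half and nearly three times their starting NAD+ while frozen, probably because active enzymes wash out of the spot. Inflated baselines would then make training appear to lower NAD+.

These cards were coated with guanidinium, however. It denatures proteins at collection, and eluates from such cards hold roughly steady over this sort of period, even in water. The cause of the rise is absent. NAD+ can still decline on the card itself, by around a fifth over a month in the refrigerator, but these spots waited only one night at each visit. The general evidence on storage is slim, so it helps that the laboratory has validated its own workflow. The ordinary paired analysis is appropriate.

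1. I will divide each NAD+ peak area by its internal standard area and fit the calibration curve.
2. I will confirm that the calibrators and controls meet the usual batch limits and that the samples lie within the calibrated range.
3. I will convert the ratios to blood concentrations, using the blood volume and dilution specified in the procedure.
4. For each rower, I will subtract the baseline concentration from the final one, then plot the differences to look for outliers or strong skew.
5. If the plot is reasonable, I will report the mean difference with its 95% confidence interval. For 18 pairs, that is the mean ± 2.11 × the standard deviation of the differences / √18.

I need no storage correction and no replacement samples. I can present the result as the change in blood NAD+ between the two visits.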